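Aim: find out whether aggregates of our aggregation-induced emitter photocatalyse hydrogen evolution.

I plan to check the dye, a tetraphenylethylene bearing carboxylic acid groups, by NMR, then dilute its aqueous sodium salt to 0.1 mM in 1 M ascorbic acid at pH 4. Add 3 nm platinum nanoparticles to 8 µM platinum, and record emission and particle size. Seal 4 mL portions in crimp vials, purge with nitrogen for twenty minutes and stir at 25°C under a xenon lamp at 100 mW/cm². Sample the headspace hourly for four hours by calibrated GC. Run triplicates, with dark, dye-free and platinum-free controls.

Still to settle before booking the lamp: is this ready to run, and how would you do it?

The GC will count hydrogen whatever makes it, so I want to know what else in these vials could produce it. Ultraviolet light from a xenon lamp can drive ascorbate photochemistry, and there is a great deal of ascorbate here, but the dye-free control should expose that. The platinum-free and dark controls cover the other simple backgrounds. Nor am I much worried about aggregates failing to form, since pH 4 should protonate many of the carboxylates, and emission and particle size are being measured.

Showing that aggregates are present does not show that they do the work, though. Some dye may stay dissolved, and leaving out the dye removes both forms together. Dissolved tetraphenylethylene loses its excitation quickly through molecular motion, which makes it a less likely sensitiser, but molar ascorbate or adsorption on platinum could compensate. Raising the pH to dissolve the aggregates would be a poor test, because it also changes the donor and the driving force for proton reduction.

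My larger concern is whether the dye survives. Tetraphenylethylenes can photocyclise to dihydrophenanthrenes, which can lose hydrogen to become phenanthrenes. Nitrogen purging suppresses the usual oxidation by air, but platinum might provide another route. Each vial holds 0.4 µmol of dye, so one hydrogen molecule per dye would give roughly 10 µL of gas, readily detectable by GC. The product could also be a sensitiser itself. Either route could require light, dye and platinum, passing every planned control, and the initial NMR would miss it.

I would book the lamp with two additions. First, recover the dye from pooled irradiated vials and repeat the NMR, reading any conversion against the hydrogen yield per dye molecule. Second, remove the aggregates from one portion before adding platinum, and irradiate that liquid alongside. Sustained hydrogen well above 0.4 µmol, largely intact dye and little activity without aggregates would make me fairly confident. Without those checks, I see a real risk of crediting the wrong species.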